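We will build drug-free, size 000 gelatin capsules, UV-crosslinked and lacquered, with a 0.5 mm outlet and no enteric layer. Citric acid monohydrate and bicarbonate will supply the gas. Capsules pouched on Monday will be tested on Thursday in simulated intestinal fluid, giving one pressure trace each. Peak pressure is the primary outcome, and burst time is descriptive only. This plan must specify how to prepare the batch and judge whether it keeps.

The acid will remain undried, since the customary pre-drying slows pressurization and sacrifices over half the burst pressure in these capsules. Longer wetting probably weakens the outlet, although sustained loading could be responsible instead.

We will compare Thursday's peaks with those of capsules tested on assembly day, analyzing burst times separately. We expect later bursts at similar pressure, so delay alone will not count as failure.

All stored capsules will be assembled and sealed in foil at 15–19% relative humidity, then held at room temperature without desiccant, which embrittles gelatin.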